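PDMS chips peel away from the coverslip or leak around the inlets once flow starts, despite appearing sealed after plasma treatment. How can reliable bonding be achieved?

The likeliest cause is a weak plasma bond from dirty surfaces or the wrong dose, since PDMS clings to glass even when unbonded. Clean coverslips with detergent, water and isopropanol, then dry them thoroughly. Punch the ports before bonding and lift debris off the fully cured PDMS with tape.

Treat both surfaces face up, starting at about 30 seconds in oxygen or air plasma. Overexposure weakens bonding, so test 15, 30 and 60 seconds on scraps. Water should spread flat on treated spare glass. Join the surfaces within a minute, press lightly without repositioning, and bake at 65 to 80 °C for 30 to 60 minutes.

Then try peeling a scrap. A good bond tears and leaves PDMS on the glass. If it lifts cleanly at every dose, suspect pump oil in the chamber or silane transferred from the mould, and try another plasma cleaner or a fresh cast.

If the bond passes, look at the inlets and pressure. Use a sharp punch slightly smaller than the tubing or pin, make the PDMS about 5 mm thick, and keep ports 3 mm or more from the edges. Tape the tubing down so it can't lever the chip. Filter your medium, check that the outlet is clear, and ramp flow gradually. Epoxy around a weeping port can save a run.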